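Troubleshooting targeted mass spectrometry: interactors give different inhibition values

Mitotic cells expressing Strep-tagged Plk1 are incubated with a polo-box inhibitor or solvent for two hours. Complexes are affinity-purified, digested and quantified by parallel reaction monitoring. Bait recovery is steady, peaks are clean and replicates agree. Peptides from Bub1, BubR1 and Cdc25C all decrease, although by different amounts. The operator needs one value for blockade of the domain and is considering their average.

Likely cause: These proteins share a bias that averaging preserves. Bub1, BubR1 and probably Cdc25C dock after phosphorylation by Cdk1. Their recovery can fall by around half without competition, even with nocodazole and okadaic acid, probably because Plk1 inhibition weakens Cdk1. This happens in the cell, whichever detector follows.

Remedy:

1. Target PBIP1/CENP-U, which Plk1 primes itself and which co-purifies in its phosphorylated form. Divide its background-corrected peak area by the bait's.
2. Divide the treated ratio by the solvent ratio to obtain F. Apparent blockade is 1 − F.
3. Blot the starting lysates, since total peptide abundance cannot establish that priming survived. If shifted PBIP1 fades, reduce exposure time or concentration.
4. Purify a drug-resistant Plk1 in parallel, after confirming in vitro that it binds phosphopeptide despite the inhibitor. Its PBIP1 F should remain near 1. Anything lost from fully resistant bait reflects indirect or off-target action.

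Support for this remedy is narrow, and findings vary between laboratories. Keep the original three proteins on your target list to see whether they leave the resistant bait in your system.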